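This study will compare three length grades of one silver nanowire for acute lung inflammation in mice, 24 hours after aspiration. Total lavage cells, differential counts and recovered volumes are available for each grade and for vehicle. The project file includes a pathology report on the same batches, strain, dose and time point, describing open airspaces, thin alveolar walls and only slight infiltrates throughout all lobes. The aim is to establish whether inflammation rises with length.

The grades will be ranked by lavage granulocytes per mouse, calculated as total recovered cells multiplied by the granulocyte fraction. Such counts can understate inflammation when long fibres cause congestion, cell aggregates or interstitial thickening, which may stop cells from washing out. Here, the pathology for these exact exposures shows open, mildly affected lungs in every lobe. The counts can therefore be read in the usual way, and no additional animals or tissue scoring are needed.

Individual values will be plotted by grade, with recovered volumes tabulated as routine quality control. Groups will be compared by one-way analysis of variance, after log transformation if the spread requires it. Tukey's test will provide pairwise differences and 95% confidence intervals. Grades that cannot be distinguished will be reported as such.

Because a given mass contains more short wires than long ones, each dose will also be expressed as fibre number. This is dose mass divided by mean fibre mass, where fibre mass is density × π × diameter² × length / 4. Conclusions will cover acute inflammation only.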